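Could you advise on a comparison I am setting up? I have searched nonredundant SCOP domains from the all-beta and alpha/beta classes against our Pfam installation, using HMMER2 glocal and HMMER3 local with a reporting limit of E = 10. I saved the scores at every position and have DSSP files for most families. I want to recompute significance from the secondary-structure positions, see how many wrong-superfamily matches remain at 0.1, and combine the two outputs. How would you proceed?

I would replace 0.1 with a separately measured cutoff for each program. You might expect HMMER2's mistakes to benefit most when forced loops stop counting. In practice, HMMER3's reported mistakes tend to look more significant: allow for some 80% surviving 0.1, compared with around half for HMMER2.

1. Define fold-critical positions from your DSSP files. For the other families, combine conservation, predicted secondary structure, complexity and globularity, weighting each by its best true-positive rate minus false-positive rate on known structures. Exclude models that have no critical positions.
2. List all the Pfam models for each SCOP superfamily, since there are usually several. Label hits to anything else negative, and set some superfamilies aside.
3. Total the critical and remnant scores separately, and turn both into E-values with the model's calibration and your database size.
4. Give this step the most care. Within each program, sort the reported negatives by critical E-value and compute FPR(t), the fraction at or below t. Pick t for your target rate. For 1%, start looking near 1e-6 in HMMER2 and 1e-9 in HMMER3. Build the same curves for critical E divided by remnant E, where low ratios indicate support from the core.
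5. Match same-model hits with at least 90% overlap before applying any cutoff. Calculate (1 − FPR) × model coverage for each program, enter zero where it has no hit, and average the two. Fragments will rank lower.
6. Measure sensitivity and errors on the superfamilies you set aside. Inspect the strongest negatives, as some may share real structure.

Publish counts with the rates, because HMMER2 can report so many more negatives that more pass despite its lower percentage. Neither rate tells you what fraction of accepted hits is wrong. A HMMER3 cutoff 100 to 1,000 times stricter is a reasonable expectation, but the evidence is slim, so trust your own curves and redo them if you change that reporting limit.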